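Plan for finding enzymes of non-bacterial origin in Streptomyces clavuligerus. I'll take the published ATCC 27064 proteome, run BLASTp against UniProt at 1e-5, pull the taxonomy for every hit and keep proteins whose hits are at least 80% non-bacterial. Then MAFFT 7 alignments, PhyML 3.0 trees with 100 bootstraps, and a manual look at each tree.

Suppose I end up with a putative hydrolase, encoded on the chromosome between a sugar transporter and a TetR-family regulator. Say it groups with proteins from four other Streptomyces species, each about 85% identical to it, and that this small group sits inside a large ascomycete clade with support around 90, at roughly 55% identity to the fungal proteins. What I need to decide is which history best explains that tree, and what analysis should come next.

The best explanation is one horizontal transfer from an ascomycete into a Streptomyces ancestor, followed by inheritance and possibly some spread within the genus. Next comes a broader phylogeny with a formal topology test.

Nesting inside a large, well-supported fungal clade gives the direction, whereas vertical descent from a common ancestor would require a great many losses. Could this just be fungal DNA contaminating the assembly? The gene sits on the chromosome between ordinary bacterial genes, and four other species carry relatives at about 85% identity. Contamination would require five assemblies to pick up different fungal sequences that happen to be each other's closest relatives, so I can dismiss it.

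I'll add more fungal and actinobacterial homologues, rebuild and root the tree, and run an approximately unbiased test against a topology that forces the Streptomyces proteins outside the fungal clade. Then I'll map presence and flanking genes onto the Streptomyces species tree. Shared neighbours and matching branching order would point to one ancestral insertion and show roughly when it occurred.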